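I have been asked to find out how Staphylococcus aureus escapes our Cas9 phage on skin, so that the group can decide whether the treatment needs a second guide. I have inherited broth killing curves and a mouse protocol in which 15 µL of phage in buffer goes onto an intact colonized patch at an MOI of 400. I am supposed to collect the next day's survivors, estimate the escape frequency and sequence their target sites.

I can only call a survivor an escaper if Cas9 had a real chance to kill it. Our broth curves run for hours, yet 15 µL will dry on a mouse in something like 15 minutes. Cells could take up the DNA and then be too dry to express it. I might see no killing at all, report an enormous escape frequency, and sequence perfectly susceptible colonies.

So I need the patch to stay wet first. I will mix the same dose into about 40 µL of sterile hydrogel without antimicrobials, once I know that phage and bacteria both tolerate it. Non-targeting and phage-free controls will get identical gel, because moisture may affect growth. I will time how long the layer lasts, and increase it for every group if it dries before broth killing would finish.

I will sequence only once mean log₁₀ CFU is clearly lower with targeting gel than with non-targeting gel. The drying explanation is likely but has not been measured directly, so I will also retest survivors in broth. If they die there, I should not count them as resistant.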